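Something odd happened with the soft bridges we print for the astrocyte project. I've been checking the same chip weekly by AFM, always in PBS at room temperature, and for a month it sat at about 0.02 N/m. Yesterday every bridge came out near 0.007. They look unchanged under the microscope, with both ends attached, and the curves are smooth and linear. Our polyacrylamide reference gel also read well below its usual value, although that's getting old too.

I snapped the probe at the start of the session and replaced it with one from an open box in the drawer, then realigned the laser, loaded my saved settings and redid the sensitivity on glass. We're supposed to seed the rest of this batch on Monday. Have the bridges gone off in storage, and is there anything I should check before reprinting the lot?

The bridges are probably fine, so hold off reprinting. My bet is that your saved settings loaded the old probe's spring constant. Redoing the sensitivity on glass calibrates deflection, but the software still needs the new cantilever's stiffness to turn that into force. A probe about three times stiffer than the saved value would make 0.02 N/m read as 0.007, and would also explain why every bridge and the gel dropped together.

Check whether yesterday's files list the same spring constant as the earlier ones. Then, with yesterday's probe, measure the sensitivity on clean glass and run a thermal tune well clear of the surface. Compare its shape and resonance frequency in air with the datasheet too, since an open box may hold a different type, and on chips with several cantilevers it's easy to align on the wrong one.

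If the spring constant is about 2.9 times the saved value, you have your answer. Reprocess yesterday's curves, or multiply the bridge stiffnesses by the new constant divided by the old. Confirm on a few bridges and the gel in PBS, redoing the sensitivity in liquid. The gel may not return exactly to its usual modulus, since that also depends on tip shape and its age.

If the spring constant was right, repeat the sensitivity on a fresh patch of glass, check that you're pressing at midspan, and try a calibrated probe of your usual type. I'd only suspect storage if the bridges still read low while a fresh gel or reference cantilever reads correctly. In that case, test an unused chip before condemning the batch, because this one has had a month of handling.

If the corrected values are near 0.02 N/m, seed on Monday as planned, and make a thermal tune part of every probe change.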